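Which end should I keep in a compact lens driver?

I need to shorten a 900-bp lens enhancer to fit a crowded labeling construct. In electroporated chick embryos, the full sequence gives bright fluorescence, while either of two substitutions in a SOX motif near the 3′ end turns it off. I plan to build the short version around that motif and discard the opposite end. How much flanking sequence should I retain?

Substitutions can silence an enhancer by removing an activator or, possibly, by leaving local damage that disables everything else. Your SOX end might therefore be expendable. Before designing around it, test two nested truncations removing that neighborhood beside the full-length enhancer. If both fade, keep it. If either works, you have a candidate driver. Investigate that disagreement by inverting 50–80 bp with and without a substitution. Activity in both favors disruption, a thinly documented mechanism. Before dismissing SOX input, especially without rescue, mutate neighbors alone and with your substitution. Increased or restored fluorescence suggests that truncation also removed a repressor.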